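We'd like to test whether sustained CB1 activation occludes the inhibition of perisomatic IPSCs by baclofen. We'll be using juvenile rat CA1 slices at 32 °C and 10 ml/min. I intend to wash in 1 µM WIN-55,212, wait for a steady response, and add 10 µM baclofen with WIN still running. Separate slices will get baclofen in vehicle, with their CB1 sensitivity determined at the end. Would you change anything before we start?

Keep your design. A 2-minute WIN pulse followed by washout is useful when you want to identify an input and then test another drug on the recovered synapse. Your question requires CB1 receptors to stay active, so washing would remove the very condition you are studying.

Let WIN reach its plateau, add baclofen for 5 minutes, and express minutes 3–5 relative to that plateau. Compare the fractional inhibition with that of the sensitive inputs in your vehicle group, and read a clearly smaller effect in WIN as support for occlusion.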